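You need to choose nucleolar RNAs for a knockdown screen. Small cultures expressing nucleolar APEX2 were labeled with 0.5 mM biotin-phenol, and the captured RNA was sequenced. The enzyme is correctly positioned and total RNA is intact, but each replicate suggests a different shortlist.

A likely cause is sparse capture, because this probe dose was designed for proteins. Before ordering knockdown reagents, relabel with 5 mM biotin-aniline (30 minutes, 37°C) and 1 mM peroxide (10 seconds), then quench and extract promptly. This should retrieve more RNA without blurring location, and the probe alone is barely toxic. Avoid raising biotin-phenol to 5 mM, which adds off-target transcripts. Evidence outside HEK293T is lacking, so confirm by RT-qPCR that target recovery exceeds that at 0.5 mM while the target-to-distant-RNA ratio is maintained. Then rebuild the shortlist.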